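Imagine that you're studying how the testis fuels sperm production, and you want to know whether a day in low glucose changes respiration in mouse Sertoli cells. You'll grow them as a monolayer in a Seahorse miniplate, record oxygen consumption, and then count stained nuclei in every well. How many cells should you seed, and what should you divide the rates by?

Ask where the cells are when the probe comes down. It closes off a tiny chamber at the bottom of the well, about two microliters on the XFp.

That matters a great deal for free-swimming mouse sperm. You can measure them unattached, at around eight million in two hundred microliters, but if they're evenly spread, only one percent are inside the chamber. For them, you'd divide by the concentration times two microliters, having first looked for settling.

Our Sertoli cells, though, are growing as a monolayer. They're already on the floor of that chamber, and they stay there when the medium is mixed. There's no population swimming above it to leave out of the count. Apply the one percent correction and you'd overstate their respiration a hundredfold. Seed millions and you'd simply overcrowd the well.

So do the ordinary thing. Seed at your normal density for an even, healthy layer, keep your cell-free background wells, and divide each well's rate by its whole-well nuclear count.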